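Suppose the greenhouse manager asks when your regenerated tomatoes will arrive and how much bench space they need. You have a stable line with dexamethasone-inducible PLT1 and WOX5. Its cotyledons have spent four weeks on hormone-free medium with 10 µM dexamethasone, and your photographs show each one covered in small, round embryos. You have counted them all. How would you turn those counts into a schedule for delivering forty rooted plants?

You cannot schedule from those counts, because tomato induced through this medium stalls at the globular stage. The embryos may compete, or expression may be excessive. Neither explanation is proven. First you need embryos that mature, so start again and induce only a spot, accepting a smaller crop.

Pipette 10 µl drops of sterile 1.6% alginate into plenty of 1% calcium chloride. Give the resulting beads over an hour in liquid Murashige and Skoog medium at pH 5.8, with vitamins, 20 g/l sucrose and 0.5 g/l MES. Then load them in that medium containing 10 µM dexamethasone. Two hours is a reasonable guess. Put one on top of each fresh young cotyledon, on plates lacking both hormones and inducer.

Now for your calendar. Embryos appear in about a month. Pick them when they have cotyledons, grow them without dexamethasone, and allow roughly eleven weeks overall for shoots. There is no established conversion rate, so measure rooted plants per explant in a pilot. Divide forty by that figure to size your batch, and then book the bench.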